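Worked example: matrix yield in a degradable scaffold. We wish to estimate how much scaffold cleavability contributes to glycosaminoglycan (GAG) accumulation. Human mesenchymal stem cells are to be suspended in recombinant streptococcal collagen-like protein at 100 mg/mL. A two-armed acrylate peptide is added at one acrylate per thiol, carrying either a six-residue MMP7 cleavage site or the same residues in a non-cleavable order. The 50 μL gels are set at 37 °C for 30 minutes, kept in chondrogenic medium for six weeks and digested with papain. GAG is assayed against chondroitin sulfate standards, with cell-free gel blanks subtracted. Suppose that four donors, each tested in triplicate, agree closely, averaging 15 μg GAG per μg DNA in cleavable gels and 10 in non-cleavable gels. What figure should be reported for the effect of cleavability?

The GAG that the cells make can stay in the gel, be broken down or escape into the medium. Papain releases the retained portion for assay, and the blanks remove the scaffold's own signal. A cleavable gel might leak more GAG, which would matter if you wanted total synthesis. Your target is accumulation, however, so any change in retention is part of the effect. A proportional mismatch between the standards and the cells' GAG largely cancels in the ratio.

The DNA comes through the same digest and represents the cells remaining at six weeks. If both gels held equal GAG, the cleavable ones would need a third less DNA to produce your result. Nothing here suggests such a loss, and the DNA readings you already collect will show whether the gain per cell also holds per gel.

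Could the peptides give different starting mechanics? Stiffness and mesh size do influence chondrogenesis, but a 50% gain would probably need a substantial difference. These linkers have the same length, composition and reactive ends, and are used at the same stoichiometry and protein concentration. Reordering six residues is unlikely to change the network that much. Any background hydrolysis of the linkages or proteolysis of the backbone is also available to both gels, leaving the MMP7 site as the meaningful difference.

Report a 1.5-fold, or 50%, increase in retained GAG per unit DNA with the cleavable linker at six weeks. The absolute difference is 5 μg GAG per μg DNA, in chondroitin sulfate equivalents, with its confidence interval calculated from the four paired donor means.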